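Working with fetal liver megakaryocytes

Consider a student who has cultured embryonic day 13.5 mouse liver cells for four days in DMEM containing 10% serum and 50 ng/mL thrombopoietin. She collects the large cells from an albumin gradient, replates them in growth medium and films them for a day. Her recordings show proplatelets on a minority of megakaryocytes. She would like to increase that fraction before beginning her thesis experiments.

Such recordings reflect two successive processes. A megakaryocyte first becomes polyploid through repeated endomitosis, then extends proplatelets, nearly always during G1. Serum supports the first process, whereas its withdrawal favors the second, apparently through G1 arrest. Using one medium throughout thus sacrifices yield.

The timing of the change matters most. Retain serum during maturation, since early arrest could restrict ploidy. Once the cells leave the gradient, give them a gentle serum-free wash and transfer them at once to warm DMEM without serum. The same change works for marrow cells, even without the hirudin they ordinarily require.

Acquire hourly images for 24 hours. Divide the number of megakaryocytes bearing beaded, tubulin-rich extensions by the total number of megakaryocytes, and multiply by 100.

Because this practice rests on one laboratory's work and others report mixed outcomes, verify it locally. Compare both media within each of three or more independent preparations, with thrombopoietin held constant. Viability and absolute cell counts will help distinguish a real gain from the loss of round cells.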